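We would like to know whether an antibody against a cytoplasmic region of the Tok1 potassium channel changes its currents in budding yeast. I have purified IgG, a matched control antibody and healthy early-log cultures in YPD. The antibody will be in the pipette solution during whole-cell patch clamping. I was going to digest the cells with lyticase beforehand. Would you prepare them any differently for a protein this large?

Go ahead with the lyticase. Wall removal is unnecessary when Xfect peptide carries protein into suspended yeast, because intact cells take up even very large cargo about as well as spheroplasts. Your antibody enters through a patch pipette, which needs bare membrane to seal.

Make protoplasts with osmotic support, select one with a clean surface, form a gigaohm seal and break in. Keep your normal recording solutions. Record an immediate baseline, then follow the current as the IgG diffuses inward. Repeat with the control antibody to distinguish a specific effect from rundown.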